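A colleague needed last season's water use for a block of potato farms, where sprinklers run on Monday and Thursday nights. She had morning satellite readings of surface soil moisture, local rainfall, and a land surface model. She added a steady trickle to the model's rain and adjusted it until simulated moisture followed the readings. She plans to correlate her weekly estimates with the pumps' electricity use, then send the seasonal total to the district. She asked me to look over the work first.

Her total is likely to be too large, and the correlation will not reveal it. A steady trickle can keep a model's soil drier overall than equal water in bursts, probably through greater evaporation. Correcting only for the hour of observation leaves that difference in place. Since a gap of 0.01 cm³/cm³ can move the estimate by a fifth or more, she should allow for an excess of roughly a third. With daily morning watering it could be about half.

I recommend these revisions, of which the second matters most.

1. Measure the effect in this model, because evidence from different groups is mixed. Simulate equal water as a trickle and twice weekly, and average moisture at the satellite times. Change the total to find S = Δmoisture/Δirrigation. The expected excess is (twice-weekly moisture − trickle moisture)/S.
2. Put all simulated irrigation into the real Monday and Thursday hours. Where these are uncertain, try the plausible alternatives and report the range.
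3. Examine offsets between model and satellite on similar unirrigated land. Do not rescale readings to an unirrigated model's climatology, as that removes the irrigation.
4. Draw about 100 amounts per window. Avoid a range lopsided toward high values, which converts noise into extra water, particularly when rain is substantial.
5. Begin with windows of 16–24 days. Under about 10 days, the fit mostly reflects initial moisture.
6. Assign each run the weight exp(−Σ(observed − simulated)²/(2σ²)), where the sum covers the window and σ is the standard deviation of observation error. Normalize, take the weighted mean water input, and deduct observed rain. Resample the states before continuing.
7. Generate artificial readings from known irrigation and recover it with matching and mismatching schedules. Choose the window length from these runs, and report their seasonal bias beside any correlation.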